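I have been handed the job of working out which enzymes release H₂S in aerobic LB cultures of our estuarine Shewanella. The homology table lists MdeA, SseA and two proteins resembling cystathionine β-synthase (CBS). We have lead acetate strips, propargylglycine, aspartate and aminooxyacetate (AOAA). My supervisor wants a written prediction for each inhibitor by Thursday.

My first impulse is to write "less H₂S" beside every inhibitor with a matching target. But a strip records production minus consumption, so I need each protein's reaction first.

The two CBS matches may well be CysK and CysM, which combine sulfide with O-acetylserine. Both need pyridoxal phosphate, the cofactor AOAA attacks. If the annotations agree, my prediction for 50 μM AOAA is darker strips, because MdeA keeps supplying sulfide while less is captured. Neither LB nor the low dose justifies writing "no change."

If MdeA dominates production, 7.5 mM propargylglycine should remove most staining, while 3 mM aspartate, aimed at the SseA route, should do little.

I will expose 2% lead acetate strips for about 20 hours, keep untreated strips pale enough to reveal an increase, normalize to cell density and quantify with methylene blue.

The CysK explanation is an inference from one species, so I will also request a cysK deletion and its complement. The deletion should raise H₂S and leave AOAA little to add, and complementation should bring H₂S back down.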